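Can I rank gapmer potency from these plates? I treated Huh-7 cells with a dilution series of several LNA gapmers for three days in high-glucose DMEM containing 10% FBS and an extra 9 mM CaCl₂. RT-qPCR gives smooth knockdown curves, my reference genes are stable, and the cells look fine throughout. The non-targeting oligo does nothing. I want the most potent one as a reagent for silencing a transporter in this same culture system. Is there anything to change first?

Hepatoma cells supplied with glucose can live largely on glycolysis, so they may look well despite mitochondrial injury. That matters when their survival is used to predict liver toxicity, and for that purpose you would substitute galactose. You are measuring knockdown for use in these same cultures, so nothing in your decision rests on exposing hepatotoxicity. Keep your medium. Normalize the target to your reference genes and then to the non-targeting control, fit the concentration-response curves, and compare IC50 and maximal knockdown. Confirm your best candidate in an independent repeat.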